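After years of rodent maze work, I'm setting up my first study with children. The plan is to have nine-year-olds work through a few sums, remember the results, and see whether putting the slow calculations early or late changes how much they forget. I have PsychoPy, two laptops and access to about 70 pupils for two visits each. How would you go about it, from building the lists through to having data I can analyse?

I'd test every child in both conditions, using the same sums reordered. A slow sum placed last delays recall while answers are being held, so it should cause more forgetting.

1. Build lists of three sums, two quick (5+3) and one slow (4+3-2+4), with the slow one first or last. Use totals from 3 to 9, without repeats within a list.
2. Make 16 lists, eight per condition, and interleave them. At visit two, swap each list's first and last sums, counterbalancing which version children get first.
3. In PsychoPy, show each sum until answered, then prompt ordered recall on a number pad. Save one row per sum, with child, visit, list, condition, position, sum length, answer, solution time and recall.
4. Arrange ethics approval, safeguarding checks, parental consent and child assent early, as these can take weeks.
5. Pilot with six children, aiming for 60 to 80% recall. Move to four sums if it's too easy.
6. Run 20-minute visits a week apart, with three practice lists, avoiding playtime. With two children at once, allow about eight to ten school days overall.
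7. Score recall against each child's own answers, and confirm that slow sums really took longer. Fit a mixed logistic model with condition, position, their interaction and visit, plus random effects for child and list. For the overall effect alone, a paired t-test on children's mean scores will do.
8. Use position two as your cleanest measure of forgetting, since that sum is quick in both conditions. Children tend to recall a multi-step sum's own answer worse, so at position one the harder answer gets the shorter delay, which can mask forgetting.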